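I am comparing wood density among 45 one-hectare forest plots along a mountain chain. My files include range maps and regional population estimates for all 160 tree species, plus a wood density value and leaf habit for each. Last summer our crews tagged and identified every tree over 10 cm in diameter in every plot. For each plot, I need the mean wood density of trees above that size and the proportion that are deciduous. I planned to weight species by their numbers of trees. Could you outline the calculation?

Go ahead and weight by tree numbers. Abundance weights cause trouble when they are guessed from something remote, such as a regional population spread evenly across a range map. Such guesses can add more error than they remove, and treating all species equally is then the safer start. Your crews counted every qualifying tree in the very plots you want to describe, so you already have the right weights.

1. Clean the inventory. Reconcile species names with the trait table, remove duplicate tags, and handle dead and multistemmed trees consistently across plots.

2. Tally n, the number of trees of each species in each plot. Take the species list from the inventory too. The range maps and regional totals are not needed.

3. Calculate each plot's mean as Σnt/Σn, where t is the species' wood density. Wood density is usually not skewed enough to need a logarithm, but look at its distribution first.

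4. Calculate the deciduous proportion by dividing the number of deciduous trees by the total number of trees. Decide beforehand how to classify semideciduous species.

5. Check that Σn matches the number of qualifying trees on each plot's field sheets. A mismatch often means that a species was dropped when the tables were joined. All plots have the same area and were fully searched, so no effort correction is required.

6. Compare the results using plots as the units of replication, allowing for spatial dependence if some lie close together.

When you report the values, say that they describe trees over 10 cm and use a single wood density per species, so they omit variation within species. If one abundant tree dominates a plot's mean, leave it that way. It really does dominate that stand, and an average over individuals should reflect it.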